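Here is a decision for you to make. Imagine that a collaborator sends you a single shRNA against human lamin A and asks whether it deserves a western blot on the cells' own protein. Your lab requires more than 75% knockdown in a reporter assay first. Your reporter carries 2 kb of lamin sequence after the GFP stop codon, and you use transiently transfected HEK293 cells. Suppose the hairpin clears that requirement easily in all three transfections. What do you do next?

Some of you will want to rebuild the reporter, and there is a sound reason behind that instinct. When shRNAs against HIV-1 Gag, Pol and Env are tested transiently in these cells, most show less knockdown on inserts of 1.5–3 kb than on fragments of around 500 bp. Expect a gap of about 15 percentage points on average there. That is why a new screen should default to fragments of 425–650 bp. We do not know that lamin behaves the same way, though we would allow for it before discarding a hairpin.

Now think about the direction of that error. It makes good hairpins look as if they failed, and ours has passed. If the long insert is holding its score down, the hairpin deserves the blot. If the insert has no effect, the hairpin still deserves the blot. You have no rival candidates to rank and no exact potency to report, so another week of cloning would answer a question nobody has asked.

You therefore proceed in the ordinary way. First, make sure the pass was calculated properly, with green fluorescence at 48 hours divided by the untargeted red signal and then compared with empty vector. Second, see that red stayed near its control level and that the non-targeting hairpin left green alone, since a general loss of expression is not specific silencing. Third, record the result along with the insert length, so the next reader knows what was measured. Fourth, transfect the hairpin and the non-targeting control into fresh cells, allow time for existing lamin protein to decline, and blot with a loading control. You need that last step with any reporter, because a hairpin can perform differently on the native message.

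So write back to your collaborator, say that the hairpin qualifies, and schedule the blot.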